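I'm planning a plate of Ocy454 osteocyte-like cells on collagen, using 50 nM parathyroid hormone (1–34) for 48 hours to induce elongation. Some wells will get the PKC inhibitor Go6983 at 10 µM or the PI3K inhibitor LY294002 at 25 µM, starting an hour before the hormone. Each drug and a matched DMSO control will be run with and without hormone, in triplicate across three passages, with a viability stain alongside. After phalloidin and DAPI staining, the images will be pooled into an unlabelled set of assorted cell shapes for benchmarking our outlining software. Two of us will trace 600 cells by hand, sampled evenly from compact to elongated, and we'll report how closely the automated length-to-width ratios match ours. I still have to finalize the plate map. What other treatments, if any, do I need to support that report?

Your report compares two measurements of the same cell, one by hand and one by software, so the treatments only have to supply a useful range of shapes. Go6983 at 10 µM and LY294002 at 25 µM may well act beyond their intended targets, and the response to parathyroid hormone may level off or fade over 48 hours. Those would matter if you were explaining why the cells elongate. Once the images are pooled and unlabelled, though, a cell's length-to-width ratio is an equally valid test whatever produced it.

A weak hormone response could leave you short of elongated cells, but that seems unlikely to limit you. Triplicate wells of every condition across three passages should offer far more than 600 cells, and because you are sampling evenly across shapes, the elongated ones need not be common. Two days in the inhibitors could also injure some cells, filling the compact end of your set with dying ones, but your viability stain should already reveal that.

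The reference measurements matter more to your claim than the pharmacology does. Thin processes and touching neighbours can make an osteocyte's boundary ambiguous, so some apparent software error could really be uncertainty in the tracing. Having two of you trace gives you a way to judge that, and another drug would do nothing to resolve it.

I'm confident that you need no further treatments for this report. Finalize the plate map as you have it.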